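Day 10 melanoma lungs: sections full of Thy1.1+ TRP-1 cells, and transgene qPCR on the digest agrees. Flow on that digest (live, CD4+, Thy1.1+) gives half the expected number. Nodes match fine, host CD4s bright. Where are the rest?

My best bet is that they're in your flow file, outside the CD4 gate. The qPCR suggests that they made it into the digest, and T cells seeing sustained antigen in tumours can downregulate CD4. That would fit the normal nodes, while bright host CD4 argues against enzyme cleavage or a bad antibody.

Plot Thy1.1 against CD4 on all live cells with a generous scatter gate, and compare lung with node. If a CD4-low or negative Thy1.1+ population makes up the shortfall, count donors by Thy1.1 and report CD4 as a phenotype. Confirm that they're Vβ14+ and negative for CD8 and CD11b, using an untransferred tumour-bearing lung for background. Surface TCR may also be low, so sorting them for transgene qPCR is the firmest check.

If they are donors, regate any functional data too. CD4-negative donors may carry more granzyme and co-produce IFN-γ and TNF-α less often, so a CD4 gate can understate cytotoxicity and overstate polyfunctionality. Check whether that holds for your TRP-1 cells by reporting each readout for all donors and for both subsets.

If they aren't there, look in the dead gate. Activated effectors die readily during digestion, and their DNA still amplifies. Plenty of Thy1.1+ events among the dead cells, above the untransferred background, would call for a gentler digest, around 30 minutes at 37°C with collagenase and DNase I, keeping everything cold afterwards.

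Next, backgate through scatter and singlets, since large blasts and cells stuck to tumour or myeloid cells are easily excluded. Widen the gates, add 2 mM EDTA after digestion and filter just before acquisition. Check too that Thy1.1 itself is as well separated in lung as in node.

If ungated Thy1.1 events still fall short, consider losses after you took the qPCR aliquot, especially during Percoll, red cell lysis, washes or any CD4-based enrichment. Take both measurements from the same final suspension and use counting beads. Spiking a known number of TRP-1 cells into a control digest will measure that recovery. A twofold gap is only one qPCR cycle, so use those spiked samples to check your standard curve as well.

You can also costain your spare sections for CD4 and Thy1.1. Donor cells with weak or absent CD4 beside bright host cells would show that the loss happened before digestion.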